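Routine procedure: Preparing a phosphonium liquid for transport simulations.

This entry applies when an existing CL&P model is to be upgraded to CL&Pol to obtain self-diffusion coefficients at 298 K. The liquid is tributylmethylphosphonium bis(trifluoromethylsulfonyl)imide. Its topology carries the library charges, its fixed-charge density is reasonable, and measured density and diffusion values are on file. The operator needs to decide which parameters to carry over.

1. Keep the library charges. Replacing them with atomic dipole moment corrected Hirshfeld charges is warranted for tetracyanoborate, where CHELPG values can cause clustering and severalfold slower diffusion once Drudes are added. This anion is bis(trifluoromethylsulfonyl)imide, whose usual model is acceptable without that change.

2. Add Drude particles and apply the normal Lennard-Jones scaling, which avoids counting induction twice. Preserve each atom's total charge and inspect the resulting pair coefficients.

3. Compare equilibrated density and diffusion with the filed values, as for any new model, and proceed to production if they agree.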